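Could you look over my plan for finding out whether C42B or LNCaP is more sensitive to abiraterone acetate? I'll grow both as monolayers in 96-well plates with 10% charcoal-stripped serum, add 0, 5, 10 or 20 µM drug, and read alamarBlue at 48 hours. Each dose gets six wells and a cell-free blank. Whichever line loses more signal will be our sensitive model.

Rank the lines by DNA instead. In both, this treatment pushes alamarBlue fluorescence up with dose, although DNA and ATP stay level or slip slightly. The extra signal is not extra cells, and your blanks will miss it because the drug alone doesn't alter the dye's fluorescence.

At 48 hours, lyse the wells for PicoGreen and divide each value by that line's vehicle mean. Run CellTiter-Glo on duplicate plates as a cross-check. Expect modest losses at most, and call one line more sensitive only if DNA and ATP reproducibly agree on the difference.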